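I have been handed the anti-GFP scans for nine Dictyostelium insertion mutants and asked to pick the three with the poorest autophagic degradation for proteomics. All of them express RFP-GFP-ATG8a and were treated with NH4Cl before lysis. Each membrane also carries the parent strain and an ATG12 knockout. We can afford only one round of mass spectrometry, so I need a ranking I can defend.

My ranking depends on which band I call the product. This reporter can shed ATG8a while its fluorophores stay joined, leaving about 54 kDa and no detectable free GFP. If I scored 27 kDa, all nine mutants could tie near zero with their parent.

I will therefore rank by background-subtracted RFP-GFP / (RFP-GFP + full-length reporter), with full length near 70 kDa. Since the pattern is known from just one construct and treatment, I should first confirm that the 54 kDa band binds anti-RFP and weakens in the knockout. Free GFP joins numerator and denominator only if present and autophagy-dependent.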